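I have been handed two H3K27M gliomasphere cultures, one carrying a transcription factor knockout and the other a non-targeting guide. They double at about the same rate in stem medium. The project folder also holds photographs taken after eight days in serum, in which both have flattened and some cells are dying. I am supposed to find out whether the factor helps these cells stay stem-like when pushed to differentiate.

My first instinct is to repeat the eight-day exposure and stain the monolayers. But both genotypes attach early, so I could miss the phenotype. Rare resistant control cells may rebuild floating spheres only after two to three weeks of die-off, while knockouts may never do so. I need at least four to five weeks in serum.

I will seed one million dissociated, serum-naive cells per uncoated T25 in DMEM/F-12 with 10% FBS, without B27 or growth factors. Parallel flasks in stem medium will check general fitness. Feeding is not optimized, so I will try half changes twice weekly, returning floaters and never passaging.

At weeks four to five, I will count floating spheres in ten random fields per flask, across three independent experiments. At week ten, I will collect RNA and protein from spheres and monolayers separately, because attached controls can silence the factor and pass for knockouts.

The evidence covers few lines, so a control pilot will set my counting day. If controls stay flat for months, this readout cannot answer my question.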